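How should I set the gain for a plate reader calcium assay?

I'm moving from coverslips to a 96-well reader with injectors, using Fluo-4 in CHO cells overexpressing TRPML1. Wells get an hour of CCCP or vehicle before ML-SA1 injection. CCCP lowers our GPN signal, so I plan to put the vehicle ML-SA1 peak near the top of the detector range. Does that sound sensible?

Leave headroom, because the CCCP wells may be brightest. Persistent oxidant activation partly empties lysosomes, yet sensitizes TRPML1 enough to release the remainder faster, even when overexpressed.

Set the gain using pilot wells from both treatments and a nonsaturating ML-SA1 dose. Inject GPN and agonist into separate wells containing Ca²⁺-free buffer with 1 mM EGTA. Subtract baselines, then calculate CCCP/vehicle for each. A GPN decrease alongside an agonist increase points to tonically active channels, although confirmation takes lysosomal patch clamp. Nearly empty stores can erase the increase, so let your pilot establish its size.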